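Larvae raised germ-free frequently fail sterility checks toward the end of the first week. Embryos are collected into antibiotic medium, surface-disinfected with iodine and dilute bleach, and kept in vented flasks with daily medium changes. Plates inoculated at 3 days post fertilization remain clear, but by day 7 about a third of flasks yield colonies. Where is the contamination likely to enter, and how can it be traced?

The likeliest entry point is handling after day 3, either the daily medium changes or food, if you have started feeding. Next are organisms that survived on the chorion, since low numbers or antibiotic carryover can leave early plates clear.

To trace it, split one derivation into flasks left unopened, flasks with medium changes only, and flasks changed and fed, with about six of each. Run fish-free flasks through the same handling. Growth in fish-free flasks implicates reagents or technique, growth only after feeding implicates food, and growth in unopened flasks points to the derivation.

Culture the food and each medium bottle directly, and sample flasks at every opening. Use broth as well as tryptic soy agar, holding both at 28°C for a week, and include homogenized larvae at the end. Identify colonies by 16S sequencing. Staphylococcus or Micrococcus suggests handling, Bacillus suggests food or incomplete sterilization, and Aeromonas or Pseudomonas suggests the eggs or water.

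For the next batch, use single-use medium aliquots and a fresh pipette per flask in a cabinet, and keep vent caps dry. Unfed larvae at about one per ml generally need no changes through day 6. If you feed, use irradiated or autoclaved food. If unopened flasks fail, use freshly diluted bleach from a new bottle and remove dead eggs and debris before disinfection.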